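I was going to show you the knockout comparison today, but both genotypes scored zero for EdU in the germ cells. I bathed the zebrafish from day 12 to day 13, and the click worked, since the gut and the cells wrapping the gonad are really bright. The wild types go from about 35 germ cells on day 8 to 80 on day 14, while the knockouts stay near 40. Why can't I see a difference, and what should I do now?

Most likely EdU isn't reporting germ cell division in either genotype. At about 8 to 13 days, an EdU bath can label the soma brightly yet miss dividing germ cells, possibly because they take it up or phosphorylate it poorly. This varies between labs, so check it with step 2. Your wild types more than double, so a 24 hour pulse should catch some, and with that control at zero, the knockout's zero tells you nothing. Less likely, the pulse missed a burst of division or arrested the cells.

I'd do the following:

1. Show the counts today, with values for individual fish. Failure to expand is already a phenotype, and the EdU is simply inconclusive.
2. Stain both genotypes for Vasa with phospho-histone H3, and with PCNA if possible, at days 8, 10, 12 and 14, starting with about ten fish per group. Neither needs uptake, and positive wild-type germ cells on day 12 would point to a labeling failure. For phospho-histone H3, use tyramide amplification with a no-primary control, and count nucleus-wide signal as well as mitotic figures. That should give plenty of positives. Compare the percentage per gonad as a relative index, matching stages closely.
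3. Add cleaved caspase-3, because flat numbers could also mean that knockout cells divide and die.
4. If you need S phase labeling, pilot BrdU in wild types at 10 mM for 4 to 24 hours, though it may fail too. Include EdU-treated and untreated siblings, counted on day 14, to check for arrest.

Record body length too, since a smaller knockout may just be delayed. Counts plus the mitotic and death markers can carry the comparison.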